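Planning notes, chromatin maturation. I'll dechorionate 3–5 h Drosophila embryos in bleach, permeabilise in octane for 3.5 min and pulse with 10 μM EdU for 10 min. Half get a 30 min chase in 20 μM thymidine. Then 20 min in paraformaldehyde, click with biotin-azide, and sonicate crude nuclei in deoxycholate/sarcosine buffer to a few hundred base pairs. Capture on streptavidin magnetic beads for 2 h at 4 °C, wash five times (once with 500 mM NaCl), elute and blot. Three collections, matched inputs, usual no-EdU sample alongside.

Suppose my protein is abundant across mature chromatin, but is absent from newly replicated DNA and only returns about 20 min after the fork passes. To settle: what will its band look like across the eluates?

The band depends on the age of the captured DNA. At the end of the pulse, labelled DNA is 0–10 min old, which is too young to have regained the protein. After the chase it is roughly 30–40 min old, comfortably past the 20 min return, even allowing a few minutes for thymidine to compete out the remaining EdU. Forks move at roughly a kilobase or more per minute, so each labelled tract spans many kilobases. With fragments of a few hundred base pairs, very little mature chromatin will come along attached to the ends.

Since the protein is abundant, could unlabelled chromatin reach the eluate and give a band everywhere? Nonspecific binding or biotinylation would have to rival the specific capture. The click reaction strongly favours the alkyne in EdU, and many cells in 3–5 h embryos are replicating, so there should be ample labelled material. Small fragments solubilised in detergent are also fairly easy to wash off, and streptavidin holds biotin through five washes, including the high-salt one. Whatever does stick should be similar across matched inputs, so it cannot create a difference between pulse and chase. The no-EdU sample goes through the same click and capture and will show that background directly. I expect it to be low, and see no reason to change the purification.

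Pulse and chase samples had the same labelling time and should yield broadly similar amounts of DNA, so their bands will reflect how much protein that DNA carries.

Across all three collections, I expect little or no band in the no-EdU eluate, little or none above that background in the pulse eluate, and a clear band in the chase eluate, with the protein equally present in all the inputs.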